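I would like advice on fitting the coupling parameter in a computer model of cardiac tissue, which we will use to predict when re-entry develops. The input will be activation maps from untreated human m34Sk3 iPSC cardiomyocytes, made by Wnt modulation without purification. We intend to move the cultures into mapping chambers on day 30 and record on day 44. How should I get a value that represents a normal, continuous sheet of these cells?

Activation maps from these cultures depend on how old the cells were when they were dissociated. Transfer by day 18 yields branched pathways and uniform propagation. Transfer from day 21 onward yields mostly separate clusters with slow, irregular conduction that persists after recovery. Fitting a continuous model to your proposed maps would absorb that defect into a low coupling value and carry it into every re-entry prediction.

Change the culture schedule first. On day 14, given coordinated beating, use TrypLE for 5 minutes at 37°C and seed Matrigel-coated chambers in RPMI/B27 with 10 µM Y-27632. Use that day for all batches, and save undissociated sister wells as a reference.

On day 44, record at 60 and 100 beats per minute, verifying that waves cross unbroken and no stimulus is missed. With the cell model fixed, adjust coupling to match the velocity at one rate and check it against the other. Base your re-entry simulations on these sheets, aged for 30 days in their chambers.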